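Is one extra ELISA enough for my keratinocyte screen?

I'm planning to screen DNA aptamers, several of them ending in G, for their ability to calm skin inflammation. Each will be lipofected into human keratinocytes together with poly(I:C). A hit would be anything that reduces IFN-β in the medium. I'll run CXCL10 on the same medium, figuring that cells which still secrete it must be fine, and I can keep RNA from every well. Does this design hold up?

Not yet, because making one protein doesn't show that a cell is fine. In human monocytic THP-1 cells lipofected with stimulatory RNA and a G-ended oligonucleotide, CXCL10 can keep coming out while overall translation collapses, taking IFN-β with it, and viability declines. Your screen would score that as a perfect hit. The trigger is unknown, and you shouldn't assume keratinocytes behave the same way, but you should check.

The most useful change is a parallel viability plate for every aptamer, for example MTT at 20 hours. Then run IFNB1 qPCR on your hits.

Wherever the protein is down and the message isn't, repeat the transfection and add puromycin at 1 µg/ml for 10 minutes at the 6-hour mark. Read an anti-puromycin blot against a total protein stain. You need untreated cells, poly(I:C) with the hit, poly(I:C) with a T-ended control, and cycloheximide as the shutdown reference.

If both checks are normal, investigate retention, protein stability, ELISA interference or interferon-specific translation. If either is reduced, take that aptamer off your list of specific inhibitors.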